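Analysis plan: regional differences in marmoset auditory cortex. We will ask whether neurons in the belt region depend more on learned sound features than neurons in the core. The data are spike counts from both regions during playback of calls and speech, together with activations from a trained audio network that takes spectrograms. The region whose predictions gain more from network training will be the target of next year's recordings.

The training gain for each neuron will be its held-out score from the trained network minus its mean score from five default-initialized copies. These copies will share the architecture and fixed preprocessing, but will inherit no weights or normalization statistics. Layers will be selected on validation data.

We will not define the gain against shuffled weights, because shuffling can remove acoustic information that an untrained network keeps. That loss need not cancel between regions. A region that follows the spectrogram closely could suffer more from it and so appear to depend more on learning.

Before comparing regions, we will fit the same lagged regression to the network's input spectrogram. Early untrained layers should approximately equal this score in each region. A large deficit will halt the comparison while we examine saturation and inactive units. We will also report the best spectrogram baseline, with cochleagram and log-mel candidates compared on validation data.

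Because the shuffling penalty is sparsely documented and depends on the stimuli, a secondary analysis will measure re-initialized minus shuffled scores separately for calls and speech. Only the gain over default initialization will determine the recording target.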